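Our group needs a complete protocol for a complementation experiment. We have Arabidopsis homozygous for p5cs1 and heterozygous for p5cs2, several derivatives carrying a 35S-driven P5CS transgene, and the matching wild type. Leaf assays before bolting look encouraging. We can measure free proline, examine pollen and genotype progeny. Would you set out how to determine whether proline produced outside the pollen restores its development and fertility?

Build the experiment around mild salt treatment during flowering. Expression from 35S-driven P5CS can collapse at that stage, apparently by silencing, and proline falls with it. Keeping everything unstressed therefore favors a misleading negative, while removing silenced lines can leave you without material.

1. From the onset of flowering to the end, irrigate twice weekly with 100 mM NaCl (5.84 g per liter), however good the leaf assays looked. This can return floral proline to about the normal unstressed level.
2. Maintain each genotype with and without salt. Salt induces native P5CS1, so judge the transgene against the salted untransformed mutant.
3. Determine free proline in at least three inflorescence samples from every group, adding stage 9–10 anthers and isolated pollen if feasible. Salted transgenics should be clearly above salted mutants and near unstressed wild type. If they are not, failure to rescue tells you nothing.
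4. Examine flowers that developed under treatment. Confirm that salted wild-type pollen is normal, and cut the concentration if necessary. Stain a promoter-GUS reporter under both conditions to see whether salt changes where the promoter works.
5. Count aberrant grains, then pollinate wild-type pistils and genotype the progeny. Unrescued plants make nearly half aberrant pollen and almost never transmit p5cs2. Fully rescued plants make almost none and transmit it to about half their progeny. Appearance can improve more than fertility, so you need both measures.
6. Add a pollen-specific construct as a positive control. Proline restored to the flower may not reach the grains, so your 35S lines may well remain unrescued. Include a tapetum driver, which can rescue partially, before concluding anything about all surrounding tissues.

The salt regime comes from one group, has no established mechanism and may not be the best dose, which makes step 3 essential. It is unnecessary in lines whose floral expression and proline stay high unaided, and it should not be assumed to revive other transgenes.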